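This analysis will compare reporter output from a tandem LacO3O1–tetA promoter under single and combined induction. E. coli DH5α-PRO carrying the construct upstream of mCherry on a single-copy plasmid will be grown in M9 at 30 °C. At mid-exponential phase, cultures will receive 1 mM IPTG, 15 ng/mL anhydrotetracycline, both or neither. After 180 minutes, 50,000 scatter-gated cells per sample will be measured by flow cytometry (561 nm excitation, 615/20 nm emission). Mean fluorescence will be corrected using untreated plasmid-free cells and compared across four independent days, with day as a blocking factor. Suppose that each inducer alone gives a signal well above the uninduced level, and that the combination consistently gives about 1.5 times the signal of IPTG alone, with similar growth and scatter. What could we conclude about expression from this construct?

The untreated blank would not correct for fluorescence from anhydrotetracycline itself. However, that compound absorbs mainly violet and blue light and is barely excited at 561 nm, and 15 ng/mL is only about 30 nM, so its contribution should be negligible beside induced mCherry. Similar growth and scatter argue against slower dilution or larger cells explaining the increase, and consistency across four days supports a reproducible effect. Whether the two responses are additive depends on the anhydrotetracycline-only value, after subtracting uninduced expression from each condition. We would conclude that either inducer activates the construct, and that together they give about 50% more reporter expression than IPTG alone under these conditions.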